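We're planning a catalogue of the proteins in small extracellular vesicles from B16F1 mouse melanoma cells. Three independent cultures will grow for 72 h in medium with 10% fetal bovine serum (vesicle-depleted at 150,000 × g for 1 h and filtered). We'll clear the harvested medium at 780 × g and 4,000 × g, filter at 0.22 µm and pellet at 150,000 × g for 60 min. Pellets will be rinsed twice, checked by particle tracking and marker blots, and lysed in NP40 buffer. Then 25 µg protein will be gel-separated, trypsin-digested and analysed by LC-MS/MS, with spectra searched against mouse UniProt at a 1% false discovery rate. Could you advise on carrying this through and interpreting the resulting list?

The pellet will contain whatever sediments from the medium, including material supplied by the serum. Ten percent serum contributes several milligrams of protein per millilitre, whereas cells typically release very roughly a microgram or less of vesicle protein per millilitre. A one-hour depletion spin, especially in viscous undiluted serum, leaves some bovine vesicles, lipoproteins and large protein complexes that can pellet at harvest. Rinsing removes little of what is trapped inside a pellet, and neither particle tracking nor cross-reactive marker antibodies establish species.

A mouse-only search turns this contamination into misidentification. Many bovine tryptic peptides are identical to mouse ones, so serum-derived actin, chaperones, annexins, fibronectin and others can be reported as mouse proteins. The 1% false discovery rate offers no protection, because the sequence matches are correct. Even modest carryover is enough to add false entries to a catalogue, and substantial carryover is likely here.

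As planned, the list would mix B16F1 proteins with unrecognized bovine ones. Serum should be diluted and depleted overnight, and pellets resuspended and further purified by density gradient or size exclusion. An equal volume of unconditioned medium should be incubated and processed identically, then compared by starting volume rather than equal protein. Spectra should be searched against combined mouse, bovine and common contaminant databases. Proteins with mouse-specific peptides that recur across cultures and exceed the blank can be reported as B16F1-derived components of the small vesicle preparation. Those supported only by shared peptides should be marked ambiguous unless clearly enriched over the blank.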